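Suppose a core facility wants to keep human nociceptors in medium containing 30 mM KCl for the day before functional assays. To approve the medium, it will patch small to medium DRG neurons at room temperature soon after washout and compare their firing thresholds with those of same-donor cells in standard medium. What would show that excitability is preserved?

First-spike steps test only the response to abrupt current. These neurons, after KCl, need more gradually rising current and fire less under strong drive, usually with similar step thresholds. Matching step thresholds therefore cannot validate the medium.

It follows that each cell needs 1 s ramps and steps from −60 mV, in 100 pA increments up to 10 nA, with spike counts through four times step rheobase. Dropping ramp failures hides the hardest cells to excite, so confirm they spike to steps, report their share and score them as 10 nA. Then compare responders alone, expecting a marginal difference. Withhold approval if ramps or strong steps reveal a loss.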